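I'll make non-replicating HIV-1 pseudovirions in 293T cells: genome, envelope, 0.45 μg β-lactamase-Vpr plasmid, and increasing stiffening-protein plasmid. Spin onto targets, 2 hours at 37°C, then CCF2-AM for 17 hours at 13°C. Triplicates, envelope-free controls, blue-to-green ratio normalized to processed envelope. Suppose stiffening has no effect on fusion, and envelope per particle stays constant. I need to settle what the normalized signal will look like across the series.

β-lactamase-Vpr enters particles by binding the p6 region of Gag, and it cleaves CCF2 only after fusion releases it into the cytoplasm. Fusion happens during the 2 hours at 37°C, while 13°C largely blocks further entry and lets cleavage continue. The signal therefore reflects particle input, the fraction that fuses and enzyme per particle.

Could the extra plasmid change that enzyme load? It would have to shift reporter expression relative to Gag, or interfere with Vpr binding. The reporter and genome plasmids are fixed, so competition for expression should lower both roughly together, mainly reducing particle yield. Envelope per particle is holding steady under the same competition, and nothing here suggests that the stiffening protein acts on p6. A substantial loading trend is unlikely.

With constant envelope per particle, normalizing to processed envelope corrects for yield. After subtracting the envelope-free background, and within the assay's linear range, I expect the normalized signal to be essentially flat, with every dose near 100% of the preparation without stiffening protein, within triplicate scatter.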